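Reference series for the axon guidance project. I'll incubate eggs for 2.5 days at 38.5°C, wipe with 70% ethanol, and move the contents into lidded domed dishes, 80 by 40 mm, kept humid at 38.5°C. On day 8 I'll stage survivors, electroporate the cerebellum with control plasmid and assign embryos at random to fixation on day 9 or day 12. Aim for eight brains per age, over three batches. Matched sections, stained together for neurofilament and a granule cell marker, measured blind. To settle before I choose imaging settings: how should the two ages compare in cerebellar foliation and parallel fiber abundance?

From the embryo's side, the transfer at 2.5 days is a brief spell of cooling and mechanical strain, after which it has its yolk, albumen, warmth and humidity again. Its membranes spread across the dish and provide gas exchange. What it permanently loses is the shell, its main calcium source later on. Could that slow development enough to blur your comparison? Demand for shell calcium only becomes substantial from about days 10 to 12, and the severe effects on skeleton and growth come later. Your older embryos may be somewhat small or delayed, and fewer will survive, but they would need to lose most of three days' development to resemble the younger group. Staging again at fixation will show any lag.

On day 8 the embryo is cooled briefly again, injected and pulsed. A day 9 brain has had only one day to recover, whereas a day 12 brain has had four, so local damage could exaggerate the difference. It should be confined to a small area, however, and you can avoid the needle track. Meanwhile, granule cell precursors keep dividing in the external granular layer, and successive cohorts leave the cycle and extend axons. Those fibers remain as the cell bodies begin moving inward, so they accumulate throughout your interval.

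Expect day 12 to show clearly more foliation and more parallel fibers. At day 9, around stage 35, the cerebellum should be smooth or just starting to fissure, with a thin, sparse fiber layer. By day 12, around stage 38, it should have distinct folia and a thicker fiber band beneath the external granular layer. Set exposure on the brightest day 12 sections to avoid saturation, check that day 9 fibers remain above background, and then hold the settings fixed. Use sagittal sections for folia and coronal sections to see parallel fibers lengthwise, and allow for tiling the larger brains.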